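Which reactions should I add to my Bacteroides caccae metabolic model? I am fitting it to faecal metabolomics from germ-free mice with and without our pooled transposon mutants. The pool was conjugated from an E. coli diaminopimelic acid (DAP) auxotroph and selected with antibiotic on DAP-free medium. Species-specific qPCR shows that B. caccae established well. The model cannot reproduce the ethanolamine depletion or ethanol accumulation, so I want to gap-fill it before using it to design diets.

Hold off on gap-filling, because you could be giving B. caccae reactions that belong to E. coli. Conjugation donors usually resist the selecting antibiotic and can outlast DAP withdrawal, reaching the mice with the pool. E. coli can consume ethanolamine and make ethanol, and your qPCR would miss it. The rate of such carryover is unknown, so check your own material.

Most importantly, shotgun-profile the DNA left from your qPCR, together with germ-free, extraction-blank and donor-spiked controls. Back up any E. coli signal with donor-specific markers and culture. Also plate the dosing culture aerobically with and without DAP, although a negative there does not clear the animals.

If the donor turns up, estimate each species' abundance as its genome-size-corrected fraction of bacterial reads times total cells per gram by flow cytometry. Those data describe a mixed community, even if neither metabolite correlates with donor load. Fit your single-species model to a repeat with pure wild type or a verified donor-free library.

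If you detect only B. caccae, record the detection limit and proceed, allowing for host metabolism as usual.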